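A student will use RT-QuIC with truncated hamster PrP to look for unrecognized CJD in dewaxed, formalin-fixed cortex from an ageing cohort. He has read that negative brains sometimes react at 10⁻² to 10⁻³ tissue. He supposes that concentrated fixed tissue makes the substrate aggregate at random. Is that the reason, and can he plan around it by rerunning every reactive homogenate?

Question 1. Is his explanation correct?

It may be, but it has not been demonstrated. The reactions themselves do occur in at least one assay of this design, usually in single wells. Trace prion carry-over during processing or sectioning is another candidate, so his plan should not depend on either explanation.

Question 2. Would rerunning the homogenate be enough?

No. Random reactions may disappear, whereas false positives from the microtome can return and look like confirmation. He should deface every block with one new blade, sample it with another, and recut suspect blocks that way. This comes before adjusting dilution, which can cost him weak cases.

Question 3. At what dilution should he classify the cohort?

He should titrate known positives and dozens of negatives, matched for formic acid treatment, across 10⁻² to 10⁻⁸. His first candidate is 10⁻⁴, which catches most sporadic CJD but loses some cases that react when more concentrated. He should take the dilution that best divides the groups, confirm it and its threshold on independent controls, and use it for the whole cohort.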